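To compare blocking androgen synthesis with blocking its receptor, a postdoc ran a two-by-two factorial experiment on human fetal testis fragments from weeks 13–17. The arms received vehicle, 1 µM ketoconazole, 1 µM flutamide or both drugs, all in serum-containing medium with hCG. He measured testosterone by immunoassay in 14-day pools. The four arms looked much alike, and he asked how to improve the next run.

Most people would add replicates or switch to a better assay. Neither can recover a difference that the culture conditions have removed. Here, hCG may push steroid production hard enough to compensate for ketoconazole, and giving it equally to all four arms does not cancel that interaction.

He should rerun the factorial without added gonadotropins, holding DMSO at 0.1%. A fifth arm given 1 IU/mL hCG will show whether the tissue can respond. Second-trimester fragments produce sufficient testosterone unstimulated when medium from each 48-hour change is pooled across the fortnight.

He should then calculate 100 × (1 − treated/average vehicle result from the same fetus) and use paired tests, preferably confirming testosterone and androstenedione by LC-MS/MS. Ketoconazole should remove roughly 30–45% of testosterone output. Flutamide acts at the receptor, so unchanged testosterone in that arm is unsurprising.

Support for this explanation is limited, and labs disagree. Adding a sixth arm with hCG plus ketoconazole would let him check whether masking occurs in his hands.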